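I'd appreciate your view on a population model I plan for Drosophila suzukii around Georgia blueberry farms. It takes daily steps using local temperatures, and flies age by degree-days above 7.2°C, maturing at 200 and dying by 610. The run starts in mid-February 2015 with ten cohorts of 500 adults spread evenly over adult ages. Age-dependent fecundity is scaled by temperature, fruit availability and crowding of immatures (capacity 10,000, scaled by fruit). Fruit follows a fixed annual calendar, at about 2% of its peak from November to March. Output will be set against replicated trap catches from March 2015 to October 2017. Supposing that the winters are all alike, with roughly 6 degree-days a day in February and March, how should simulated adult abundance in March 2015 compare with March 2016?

Follow one of the founding flies. It appears in mid-February, aged somewhere between 200 and 610 degree-days, and gains about 6 each day. By 1 March it has aged roughly 85 degree-days, by mid-March 170, and by the end of March 265. With founders spread across a 410 degree-day adult span, about 80%, 60% and 35% remain on those dates. Scarce fruit and crowding restrict its reproduction but, as described, do not kill it. March 2015 therefore averages roughly 3,000 adults simply because you put them there, and their offspring only begin maturing after about 33 days.

A fly alive in March 2016 has a different history. Its maximum life is about 100 days at that pace, so flies laid before November will mostly have aged out, even allowing for a cooler midwinter. It was probably laid when fruit was at 2% and immature capacity was about 200. If that pool stays full, turning over every 200 degree-days and supplying adults that last another 410, it supports roughly 400 adults. Cold and low fruit also reduce fecundity, so the real figure could be considerably lower.

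The concern is therefore whether the starting population has been forgotten by the time comparison begins. For that to be harmless, founders would need to dwindle to well below a few hundred by March, yet thousands remain, and the last survive until late April. Summer crowding should largely erase their influence later, but that comes too late for the first spring.

Expect March 2015 to be much higher than March 2016, roughly sevenfold or more and plausibly tens of times, despite identical winters. That difference is an initialisation artefact. Start the model at least a year earlier and confirm that different founding numbers converge by March 2015, or exclude spring 2015 from the trap comparison.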